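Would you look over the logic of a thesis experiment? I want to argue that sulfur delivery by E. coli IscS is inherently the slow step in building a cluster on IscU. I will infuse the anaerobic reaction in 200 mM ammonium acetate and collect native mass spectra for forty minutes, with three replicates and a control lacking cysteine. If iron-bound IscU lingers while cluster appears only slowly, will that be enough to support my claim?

It will not, because your buffer could produce that pattern. Ammonium acetate inhibits assembly on IscU, and IscS loses much of its desulfurase activity in it. You could be slowing the very step you want to call inherently slow. Replicates would repeat the effect, and omitting cysteine would not reveal it.

Add a spectrophotometer experiment ahead of the MS. Run the reaction without oxygen in your acetate, in 200 mM ammonium formate, and in 50 mM Tris with 150 mM NaCl. Hold every reactant concentration constant, verify pH 8.0, and watch 456 nm for roughly 25 minutes.

Acetate can stay if its curve matches the Tris/NaCl curve. A clear advantage for formate means you should infuse in formate. An equal deficit in both means you should react in Tris/NaCl and exchange timed aliquots into acetate, although that may strip loosely bound iron.

MS intensities give you trends rather than true rates, so use them as supporting evidence. Test the slow-step claim itself in Tris/NaCl, by measuring sulfur delivery and cluster formation under the same conditions.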